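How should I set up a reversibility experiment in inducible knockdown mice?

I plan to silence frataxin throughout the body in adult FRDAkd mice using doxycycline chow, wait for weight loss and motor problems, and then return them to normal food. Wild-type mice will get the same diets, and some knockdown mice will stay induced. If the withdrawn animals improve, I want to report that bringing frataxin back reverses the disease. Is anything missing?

**Best answer:** You need a group that gets frataxin back while still eating doxycycline. After withdrawal, these mice can regain weight and move better with brain frataxin at only about a quarter of normal and little or no return in heart and muscle. Changing the food lifts the knockdown and removes the drug together, and neither of your controls separates those events.

1. Feed both genotypes 200 ppm doxycycline chow for nine weeks, keeping uninduced controls. Balance groups on weight and rotarod performance.
2. Withdraw the drug from one group of each genotype for nine weeks.
3. Leave the other induced mice on it. At week 10, give them an shRNA-resistant frataxin transgene, empty vector or vehicle.
4. For intravenous AAV8, start at 0.5–1 × 10^14 vg/kg, check tissue expression, and try titrating toward normal. Avoid 3 × 10^14 vg/kg, which restores brain levels but overloads the heart and kills these mice. A dose that safely normalizes the brain is not established.
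5. Weigh weekly and run the rotarod every four weeks.
6. Blot cerebellum, cortex, heart, muscle and liver. Results differ between labs, so sample some animals as soon as function improves, alongside continued-knockdown and wild-type mice, to see whether yours recover ahead of the protein.
7. Compare protein and function between the transgene and withdrawal groups at the end.

A failed rescue would not prove that doxycycline is responsible. Tetracyclines inhibit mitochondrial translation, so withdrawal might relieve a stress that deficient animals tolerate badly. Alternatively, frataxin returning in liver or a few critical cells might suffice, while the vector misses those cells or does offsetting harm.

Add the transgene group and its controls now, and reserve the claim that restoring frataxin is enough for recovery that occurs on doxycycline.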